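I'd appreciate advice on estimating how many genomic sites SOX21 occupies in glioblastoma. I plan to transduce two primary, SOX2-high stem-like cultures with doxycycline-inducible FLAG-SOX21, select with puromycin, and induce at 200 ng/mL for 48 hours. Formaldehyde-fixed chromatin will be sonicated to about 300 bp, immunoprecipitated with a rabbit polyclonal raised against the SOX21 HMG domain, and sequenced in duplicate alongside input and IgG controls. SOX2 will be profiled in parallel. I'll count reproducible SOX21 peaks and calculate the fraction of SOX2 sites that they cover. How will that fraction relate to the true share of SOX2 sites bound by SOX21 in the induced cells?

The obvious reading is that the overlap approximates the share of SOX2 sites bound by SOX21, give or take peak-calling thresholds. Substantial overlap would also look plausible, since the two proteins recognize nearly the same motif.

That depends on the antibody pulling down only SOX21. Cross-reaction with unrelated factors such as AP-1 is unlikely, because their bZIP domains do not resemble your immunogen. SOX2 is a different matter. The HMG domains of SOX21 and SOX2 are roughly 90% identical, so a polyclonal raised against one is very likely to recognize the other, and your cells are rich in SOX2. Sites bound only by SOX2 would then appear as SOX21 peaks. They would reproduce across duplicates, carry the expected motif and stand above both input and IgG, so none of your controls would expose them.

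Use the tag you already have. Immunoprecipitate with anti-FLAG, with doxycycline-treated cells lacking the tagged protein as the negative control. If you also need endogenous SOX21, use a validated antibody against a region outside the HMG domain, and check that your SOX2 antibody targets a divergent region too.

As planned, expect the fraction to overestimate the true share, possibly approaching complete overlap even if SOX21 occupies a minority of SOX2 sites. The SOX21 peak count would be inflated as well, and the FLAG experiment is the one to base both estimates on.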